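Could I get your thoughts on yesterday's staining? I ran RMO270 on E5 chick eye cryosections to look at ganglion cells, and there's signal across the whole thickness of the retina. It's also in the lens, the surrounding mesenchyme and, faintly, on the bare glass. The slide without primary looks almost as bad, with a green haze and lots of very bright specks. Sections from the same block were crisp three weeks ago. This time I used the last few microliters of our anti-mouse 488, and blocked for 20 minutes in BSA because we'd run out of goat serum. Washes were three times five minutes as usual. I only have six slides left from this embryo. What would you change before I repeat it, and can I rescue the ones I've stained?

Your secondary is the likeliest culprit. The dregs contain aggregates, which would explain specks and signal on glass without primary. Weaker blocking probably added haze.

1. Use fresh secondary, spin it for 10 minutes at top speed in a microfuge, and dilute the supernatant 1:500.
2. Block for an hour in 5% goat or donkey serum with 0.1% Triton, keeping sections wet throughout.
3. Test with and without primary on another embryo before using your six slides. If haze persists, check an unstained section for autofluorescence.

For rescue, soak off the coverslips in PBS and wash overnight at 4°C in PBS with 0.1% Triton. Haze may lessen, but specks often stay. If so, reblock and restain with RMO270 and a far-red secondary, accepting that the signal may be weaker.

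Even clean E5 sections will show cells spanning the retina, and RMO270 labels other neuronal precursors too. To identify ganglion cells, look for Islet1 positive, Prox1 negative nuclei.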